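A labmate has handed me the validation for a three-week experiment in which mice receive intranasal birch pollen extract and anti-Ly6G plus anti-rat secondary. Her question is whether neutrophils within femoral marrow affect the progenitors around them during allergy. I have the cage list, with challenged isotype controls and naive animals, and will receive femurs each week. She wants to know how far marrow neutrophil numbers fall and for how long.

First I should decide whether one count per mouse will answer her. Totals can mislead in nasal mucosa, where Siglec-F+ and Siglec-F− neutrophils live together and long antibody courses may remove the positive cells more dependably. That finding is not consistent across laboratories, and it only matters where both populations are present in reasonable numbers.

Although the pollen goes into the nose, her question and her samples concern marrow. Siglec-F+ neutrophils are scarce there, which I can check in the first control femurs. Even losing all of them would barely move the total. The ordinary pooled count is right for this job.

I will take femurs from treated and challenged control mice on days 7, 14 and 21, using the naive animals as a baseline. Each bone gets flushed in the same way, and I will count viable cells so that I can express results per femur.

Next I will apply a viability dye and stain surface CD45 and CD11b. Ly6G staining follows fixation and permeabilisation. That precaution still applies, since antibody already bound in the mouse could make surviving neutrophils look absent. I will gate live, single CD45+ CD11b+ cells with intracellular Ly6G, then multiply their fraction of live cells by the viable yield.

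For each week, I will report the neutrophil percentage, the number per femur and the depletion, calculated as 100 × (1 − average treated count / average control count for that week). I will add a confidence interval, treating each mouse as one observation, and compare the result with the threshold we agree beforehand.

She will get one depletion curve to read alongside her progenitor data. If many neutrophils remain, unchanged progenitors will not exclude a role for them. I will label the figure as total marrow neutrophils and book the cytometer.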